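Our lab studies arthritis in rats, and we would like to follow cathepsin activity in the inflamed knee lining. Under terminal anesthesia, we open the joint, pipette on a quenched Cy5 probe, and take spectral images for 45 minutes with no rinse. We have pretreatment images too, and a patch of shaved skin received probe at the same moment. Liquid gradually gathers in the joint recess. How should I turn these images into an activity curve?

Unreacted probe fluoresces too, so liquid gathering in the recess can mimic activation even after baseline subtraction. Separate the two forms by spectrum.

Your first treated skin image supplies the intact reference, provided skin stays unactivated. The lining at maximal activation supplies the activated reference. Remove the corresponding pretreatment spectrum from both, then fit, with nonnegative weights:

I = a·Activated + u·Intact + b·Tissue + s·Stage.

Follow a over time. Not every probe necessarily shifts, so verify that the normalized references differ beyond replicate scatter, and that an inhibitor suppresses the rise.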